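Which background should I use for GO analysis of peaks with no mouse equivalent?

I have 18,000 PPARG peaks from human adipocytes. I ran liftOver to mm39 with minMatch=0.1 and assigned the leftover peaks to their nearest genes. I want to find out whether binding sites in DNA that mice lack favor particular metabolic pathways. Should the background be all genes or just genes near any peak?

Use genes near any peak, but fix your foreground first. Many of those leftovers probably have mouse orthologs that the chains missed, and lowering minMatch further won't reveal what the chains don't contain. Run your peaks through an independent multispecies alignment, such as Ensembl EPO, keeping assemblies consistent. Remove from the foreground every peak with one or more bases aligned to mouse bases, leaving those that neither source places. You might lose roughly half, though that is a loosely supported guide, so check your actual loss. Then reassign genes and run GO.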